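If you remove nine tenths of a receptor, how much of its signal goes? For US28, which signals without any ligand, only about half. A little receptor probably comes close to saturating the machinery downstream, so a thorough knockdown can leave you thinking that the protein hardly matters.

Now take a mouse with a receptor gene deleted in some neurons. A brain region can stain almost normally, and support normal behaviour, while many of its cells have no receptor currents. Positive cells probably conceal their neighbours, and may suffice for the task. Both times, we're watching something that a fraction of normal activity can sustain.

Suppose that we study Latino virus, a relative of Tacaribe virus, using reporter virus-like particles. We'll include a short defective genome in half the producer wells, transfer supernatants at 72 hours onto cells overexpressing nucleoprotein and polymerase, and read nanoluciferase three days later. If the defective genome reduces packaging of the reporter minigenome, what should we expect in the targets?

Again our measurement lies beyond a powerful amplifier, where a reduced input may give nearly full output. The delivered minigenome corresponds to the remaining receptor, or the working neurons, and the light corresponds to signalling, or behaviour. So I'd suspect similar brightness in both groups, tempting us to say that interference stops at the producers.

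With Tacaribe, supplemented targets do largely hide interference although less minigenome is packaged. The likely reason is that the genomes no longer compete for machinery, so our analogies share a pattern, and perhaps no mechanism. They also differ usefully: we installed this amplifier, and can leave it out.

Use untransfected targets as your primary readout, provided that their signal stands well above that from producers lacking polymerase and drops on dilution. Since this is another virus, split every supernatant across both kinds of target, each with its own control lacking the defective genome. If masking occurs, inhibition should show in untransfected cells and fade in supplemented ones.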